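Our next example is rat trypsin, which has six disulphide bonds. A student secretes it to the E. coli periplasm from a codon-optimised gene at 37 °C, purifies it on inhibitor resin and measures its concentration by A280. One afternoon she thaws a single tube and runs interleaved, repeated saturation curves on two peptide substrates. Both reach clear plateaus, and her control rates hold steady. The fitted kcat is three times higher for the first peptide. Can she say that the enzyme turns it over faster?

She should report the threefold difference as a property of the substrates. Fit each curve to v = Vmax[S]/(Km + [S]), divide Vmax by the enzyme concentration, and give the ratio with its uncertainty from the repeated curves. To describe which substrate the enzyme prefers, compare kcat/Km as well.

You may have hesitated over the gene and the growth temperature. Those matter when we compare separate preparations of an enzyme that struggles to fold. Different codons or expression temperatures can move the apparent kcat of the same protein severalfold, even after an inhibitor column. That is why a mutant and its parent must share both before we credit the mutation.

But look at where her enzyme came from. Every assay drew on one tube. If half of that protein is dead, both kcat values are halved, and the factor cancels in the ratio. She should state that her absolute values rest on total protein, as anyone using A280 would. Her question needs no new construct or culture, and her conclusion stands.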